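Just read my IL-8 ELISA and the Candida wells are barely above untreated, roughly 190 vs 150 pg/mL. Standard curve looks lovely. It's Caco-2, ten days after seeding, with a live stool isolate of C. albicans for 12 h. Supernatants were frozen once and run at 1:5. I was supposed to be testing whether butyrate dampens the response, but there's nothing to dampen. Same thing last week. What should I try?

My best bet is that the cells really are making very little IL-8. Differentiating Caco-2 monolayers respond weakly to C. albicans, and 12 hours is early. I'd consider these causes, in order:

- The cells are too mature or the exposure too short. Try just-confluent cultures, two to four days after seeding, and collect at 24 hours, since younger cells are more easily invaded and damaged.
- The isolate is a weak stimulus. Stool isolates vary widely in filamentation and candidalysin output, so look for hyphae at three to four hours and again at harvest, and run SC5314 alongside.
- The dose is off. Try MOIs of 0.1, 1 and 5 using washed, counted yeast, because too few do little and too many can kill the cells before they secrete much.
- The dilution is hiding a modest difference. If those values are already corrected, you measured only 30 and 38 pg/mL, near the bottom of many curves. Rerun leftovers neat and at 1:2. One freeze is fine.

To separate these in one experiment, compare young and ten-day cells with both strains at the three doses for 24 hours. Include untreated wells and IL-1β at 1 to 10 ng/mL, and measure LDH on fresh supernatant.

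If IL-1β fails too, check recovery of IL-8 spiked into your medium, then thaw fresh cells. If only SC5314 works and you infect in serum-free DMEM, try serum-free, phenol red-free RPMI-1640 before blaming your isolate. Vaginal isolates often filament poorly in DMEM, and a stool isolate might too. If only young cells respond, it's maturity. If IL-1β works but both strains cause damage with little IL-8, I'd try HT-29 cells, or use IL-1β as the stimulus if your question is about inflammation generally.

Once you have a reproducible rise of about threefold, add butyrate at 0.5, 1 and 2 mM. Include butyrate-only wells, because it can raise IL-8 in Caco-2, and check the hyphae, since it can also inhibit filamentation.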